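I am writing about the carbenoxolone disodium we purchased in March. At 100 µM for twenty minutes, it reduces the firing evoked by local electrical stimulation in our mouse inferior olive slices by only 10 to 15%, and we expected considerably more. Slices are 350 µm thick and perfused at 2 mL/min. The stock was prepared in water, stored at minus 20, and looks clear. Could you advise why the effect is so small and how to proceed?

The most likely explanation is that most of this firing does not depend on gap junctions. Local stimulation excites olivary neurons directly and through chemical synapses, so a 10 to 15% reduction is plausible even with fully active carbenoxolone. Your stock preparation and storage sound appropriate. We suggest proceeding in this order:

1. Check what drives the firing. Apply 10 µM NBQX and 50 µM D-AP5 to remove glutamatergic input. Surviving short-latency spikes suggest direct activation, in which case lower the current or move the electrode farther away.
2. Allow 30 to 45 minutes at 100 µM, timed from arrival in the bath, because block develops slowly in thick slices. Avoid raising the concentration, as effects on synapses and excitability increase.
3. Measure coupling itself. The clearest test is to record neighboring pairs and compare transfer of hyperpolarizing steps before and during treatment, monitoring input resistance. With one electrode, compare Neurobiotin spread in treated and untreated slices.

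If coupling falls while evoked firing persists, the compound is working. If coupling is unchanged after 45 minutes, repeat with freshly dissolved powder and compare with 100 µM meclofenamic acid. Should only the latter work, please send us the lot number and your results so we can investigate.

Before attributing the small reduction to coupling, run a time-matched vehicle control, since rundown alone could produce it.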